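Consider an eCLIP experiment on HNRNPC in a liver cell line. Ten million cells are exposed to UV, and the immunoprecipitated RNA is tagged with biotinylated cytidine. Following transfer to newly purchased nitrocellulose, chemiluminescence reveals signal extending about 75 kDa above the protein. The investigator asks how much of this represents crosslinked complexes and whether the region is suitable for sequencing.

Answering requires a neighbouring lane prepared from ten million unexposed cells, because free RNA does not always pass through nitrocellulose. Quantify that region in both lanes at the same unsaturated exposure, correcting for local background. The UV-independent proportion is approximately (signal without UV) / (signal with UV). Provisional expectations are just under one part in ten, and occasionally one in five or higher. Every product needs its own measurement, since lower RNA contamination can accompany greater retention. A visible control smear need not prevent sequencing, as enrichment over size-matched input is generally little affected.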